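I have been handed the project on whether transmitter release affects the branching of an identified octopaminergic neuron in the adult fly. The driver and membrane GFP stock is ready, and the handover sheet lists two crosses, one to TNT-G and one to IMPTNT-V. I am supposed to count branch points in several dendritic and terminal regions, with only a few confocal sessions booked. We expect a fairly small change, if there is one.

A small change is exactly what these two crosses could miss. IMPTNT-V is meant to be dead toxin, but it may keep some activity and can shift branching slightly. If it went a third as far as TNT-G, I would see only two thirds of the real change. The evidence is thin and offers no correction factor, so I need my own measurement.

I will add a driver-plus-GFP genotype in the same background. To fit the bookings, I will drop regions and keep all three groups, retaining one dendritic and one terminal field to score separately.

For each field, I need three differences with confidence intervals: active minus GFP-only, inactivated minus GFP-only, and active minus inactivated. I will read the second one first. Unless its interval excludes a shift I would care about, I cannot call IMPTNT-V neutral. If that line sits between the others, the third difference may undersell the effect.

I should also compare GFP brightness, and repeat with Kir2.1 before blaming any change on lost activity.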